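A fluorescent reporter in a gene repair construct is meant to identify corrected cells. When it has its own promoter, however, many cells can glow while making almost none of the corrective protein, possibly because that promoter suppresses the native one. Staining for the protein exposes the gap. In general, a sign that is easier to produce than the desired outcome will exaggerate how often that outcome is achieved.

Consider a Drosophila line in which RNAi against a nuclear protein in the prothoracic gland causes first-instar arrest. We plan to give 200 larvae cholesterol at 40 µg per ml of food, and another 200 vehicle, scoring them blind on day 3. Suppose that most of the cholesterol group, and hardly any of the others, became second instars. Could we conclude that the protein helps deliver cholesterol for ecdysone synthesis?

The second instar corresponds to the glowing cell, and continued development to the corrective protein. The mechanisms differ, but again the sign can appear alone. Larvae with many biosynthetic enzymes reduced commonly molt once on cholesterol or 7-dehydrocholesterol and then stall, probably because abundant substrate draws a little more hormone from the remaining enzymes. We could thus mistake a general shortage of enzymes for a delivery fault.

No such conclusion follows from L2, however significant the difference. Add 7-dehydrocholesterol, ecdysone and, if obtainable, 5β-ketodiol and 5β-ketotriol. Record the furthest stage on day 5 at 25°C, and calculate (precursor − vehicle)/(ecdysone − vehicle) from the L3 fractions. Values near one indicate full rescue. An abrupt rise between compounds marks the last limiting step, whereas a steady climb suggests a pathway-wide reduction. Suspect delivery only if cholesterol restores essentially normal development.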